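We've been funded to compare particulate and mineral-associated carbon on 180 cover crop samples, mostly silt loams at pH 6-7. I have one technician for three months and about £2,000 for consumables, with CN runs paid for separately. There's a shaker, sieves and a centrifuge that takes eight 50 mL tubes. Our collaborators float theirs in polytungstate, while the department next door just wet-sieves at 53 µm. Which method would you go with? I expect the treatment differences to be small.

I'd wet-sieve at 53 µm. It suits silt loams, and the time saved buys the replication that small differences need. Polytungstate for 180 samples would strain both your budget and your eight-place centrifuge, even with recycling.

1. Shake 10 g of air-dried, 2 mm sieved soil for 18 hours in 30 mL of 0.5% sodium hexametaphosphate with a dozen glass beads.
2. Rinse through the sieve until the water runs clear, keeping all the washings. If aggregates remain, improve dispersion before running the full set.
3. Dry both fractions at 60 °C, evaporating the whole fine suspension so you retain clay and dissolved carbon.
4. Weigh, correcting for dispersant, and grind thoroughly, especially the sandy particulate fraction.
5. Measure carbon in both fractions and the bulk soil, aiming for 97-103% mass and 90-110% carbon recovery. Check any recently limed plots for carbonate.

About 30 samples a week leaves time for a pilot, grinding and repeats, though oven space may limit you. Keep each field block in one batch, randomise within it, include a control soil every time and duplicate 10%. Report carbon per kilogram of soil, and expect any effect to show first in the particulate fraction.

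Density separation is better if you need free and occluded pools separately or must pool data with your collaborators. For a rough comparison, send them 15-20 samples, as the methods aren't interchangeable.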